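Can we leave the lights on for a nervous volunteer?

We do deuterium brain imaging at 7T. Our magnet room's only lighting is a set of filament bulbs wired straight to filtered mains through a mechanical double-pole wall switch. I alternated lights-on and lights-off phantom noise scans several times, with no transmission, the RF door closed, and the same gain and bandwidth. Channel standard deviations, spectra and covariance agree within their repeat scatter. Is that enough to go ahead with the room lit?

An on/off comparison reveals only the noise that changes between the two states. That matters when a lighting control darkens the lamps but leaves drivers or power supplies energised. Interference near 46 MHz can then appear equally in both scans, and you need a reference with the lighting isolated at its circuit breaker to see it.

Your bulbs have no drivers or power supplies, and your switch physically disconnects both conductors. No lighting electronics remain running when it is off, so your dark scans already provide an unpowered reference. Your comparison means what it appears to mean, and you can leave the lights on.

For your records, divide each channel's lights-on standard deviation by its lights-off value. Calling this R, the fraction of SNR retained is 1/R, which for you is one within measurement scatter. There is no reason to add averages for the lighting.

Keep the room lit for noise prescans and calibration phantoms as well, and run your usual session checks. Revisit the question if the lighting changes, especially if LEDs or electronic controls are fitted.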